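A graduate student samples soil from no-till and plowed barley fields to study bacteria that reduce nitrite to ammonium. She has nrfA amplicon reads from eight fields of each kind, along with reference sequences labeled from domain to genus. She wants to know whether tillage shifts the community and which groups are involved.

Question 1: Why might ordinary classification stop at Bacteria?

Answer: Clades of nrfA span phyla, so bootstrap votes scatter among unrelated organisms.

Question 2: What should she change first?

Answer: She should assign each reference copy to a clade on a protein tree, then prefix every rank (`CladeX_Bacteria;CladeX_Phylum;` and so on). Votes then accumulate by clade. After classifying, she reports the clade and deepest supported taxon.

Question 3: How should she form OTUs?

Answer: She should start with OptiClust at 97%, because greedy clustering can merge distinct sequences, coarsening names and obscuring tillage effects.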